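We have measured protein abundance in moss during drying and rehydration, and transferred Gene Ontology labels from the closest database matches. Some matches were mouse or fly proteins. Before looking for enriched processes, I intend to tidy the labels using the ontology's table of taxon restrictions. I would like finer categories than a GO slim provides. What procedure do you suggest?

Curated plant terms sometimes lie beneath, or regulate, processes designated non-plant, so removing whole branches sacrifices real functions.

Instead, gather experimentally backed terms across green plants, add those exclusive to plants, and include all ancestors. Examine the evidence for each restriction violated, keep authentic plant processes, and refresh the ancestors after discarding unsound annotations. Convert moss labels outside this collection to their most specific accepted ancestors along all paths, saving the originals. These conversions are hypotheses with no demonstrated accuracy benefit, so check them against experimental annotations set aside beforehand.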